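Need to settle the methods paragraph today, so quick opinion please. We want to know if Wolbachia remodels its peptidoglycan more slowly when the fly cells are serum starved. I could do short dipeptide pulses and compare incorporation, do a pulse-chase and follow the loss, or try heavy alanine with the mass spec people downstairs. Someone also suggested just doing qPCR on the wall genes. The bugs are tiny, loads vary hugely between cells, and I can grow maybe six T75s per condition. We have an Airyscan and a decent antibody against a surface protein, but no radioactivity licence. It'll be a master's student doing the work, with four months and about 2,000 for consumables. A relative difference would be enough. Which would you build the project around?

I'd build it around short dipeptide pulses, read on the Airyscan. That suits your budget and student, and imaging lets you correct for load. Pulse-chase is complicated by growth dilution and lingering probe, which can keep labelling new wall and hide turnover. Six flasks may yield too little wall for mass spec, and transcripts won't give you a rate.

For the methods, I'd propose the following:

1. Pilot EDA-DA at 1 mM for 1, 2, 4 and 8 hours, then choose two short pulses within the linear range.
2. Label fed and starved cells in identical medium for the pulse, so serum doesn't directly affect probe availability.
3. Fix, click on a bright azide and stain with your antibody. Include uninfected, no-probe and fosfomycin-treated controls.
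4. Measure click intensity per antibody-positive volume, which avoids separating individual bacteria. Sample about 50 host cells per condition in each of four independent experiments, using experiments as replicates.

Call the outcome relative peptidoglycan incorporation, since it doesn't measure breakdown and could also reflect altered uptake. Give the pilot three weeks, with an overnight label as the test of detectability. If only long labelling works, compare that between conditions. If short pulses are bright, add one chase experiment at the end, with and without a reversible inhibitor that you've confirmed blocks labelling in Wolbachia. Signal that falls under the block and returns after washout without new probe would mean the ordinary chase hides turnover.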